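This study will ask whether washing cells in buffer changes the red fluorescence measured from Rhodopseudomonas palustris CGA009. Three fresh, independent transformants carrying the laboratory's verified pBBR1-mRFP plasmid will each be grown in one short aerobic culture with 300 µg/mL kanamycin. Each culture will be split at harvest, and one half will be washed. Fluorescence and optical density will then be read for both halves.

Selection will remain as proposed. Kanamycin becomes a concern in aerobic CGA009 when pBBR1 carries lacZ or when mRFP is carried on RSF1010. Those cultures grow with less than one plasmid per chromosome and call for a gentamicin marker. This study uses verified pBBR1-mRFP for a short aerobic run, where copy number, signal and the nonfluorescent fraction are the same with either antibiotic. Rebuilding the plasmid would gain nothing.

The analysis will proceed in the usual way. We will subtract the appropriate medium or buffer blank from each reading and divide fluorescence by optical density. We will then subtract the corresponding value for wild-type cells handled in the same manner.

For each transformant, we will divide the washed value by the unwashed value. Replicate wells will be averaged first, because the independent culture is the unit of analysis. We will report all three ratios and their geometric mean, with a confidence interval calculated on the log scale. The cultures will be grown with kanamycin, and the paired ratios will be interpreted as the effect of washing.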